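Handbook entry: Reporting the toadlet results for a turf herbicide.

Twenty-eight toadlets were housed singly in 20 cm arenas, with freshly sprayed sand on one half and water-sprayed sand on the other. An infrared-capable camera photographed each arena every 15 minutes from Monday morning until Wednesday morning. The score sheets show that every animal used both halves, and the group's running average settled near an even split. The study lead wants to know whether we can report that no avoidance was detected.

An even split can mislead when observation ends after an hour or so, before animals have explored and chosen resting places. These photographs span two complete days and nights, so that concern does not apply. Analyse the existing records in the usual way.

1. Discard positions within a 2.5 cm strip along the dividing line. An animal there may be touching both surfaces, so its position does not express a clear choice.

2. For each toadlet, calculate 100 × treated positions / (treated positions + clean positions). Evenly spaced photographs estimate the share of time on each side, and over this duration continuous tracking would add little.

3. File the hourly and cumulative occupancy plots with the results. They document what the sheets already show, namely that the animals encountered both surfaces and that the estimate had settled.

4. Compare the 28 percentages with 50% using a Wilcoxon signed-rank test. Each animal contributes one value because successive photographs of it are not independent. If other products belong to the same experiment, control the false discovery rate across them.

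5. Give the estimated occupancy and its confidence interval. Individuals vary widely, so readers need to see how much preference remains compatible with the data. Here the interval describes two full daily cycles, including rest periods.

6. Omit distance moved per hour on each side. That supporting measure needs continuous tracks, and the occupancy result does not depend on it.

7. If the test shows no departure from 50%, report that no avoidance was detected over 48 hours on sprayed sand. There is no need to repeat the experiment with a longer recording. Keep the statement to this species and substrate, since the arena does not establish behaviour in the field or whether the herbicide is harmless.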